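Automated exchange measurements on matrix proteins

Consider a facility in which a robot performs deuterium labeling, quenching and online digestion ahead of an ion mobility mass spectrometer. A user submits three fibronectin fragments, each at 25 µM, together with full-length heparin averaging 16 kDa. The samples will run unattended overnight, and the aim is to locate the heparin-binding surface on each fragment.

A standard queue pairs free protein with protein saturated by ligand. With long heparin, this can fail even at equal molarity. Each chain binds several proteins electrostatically and may encourage aggregation, so protection spreads across the molecule and peptides are lost. Occupancy calculations predict neither effect, and ion mobility cannot undo what happened in the vial.

Program a titration with protein in excess instead. Queue each fragment alone, at five proteins per chain, and at two. Calculate the addition as follows:

Heparin (mg/mL) = protein (µM) × chain mass (kDa) / (1000 × proteins per chain).

These fragments need 0.08 and 0.20 mg/mL, respectively. Establish binding in the labeling buffer first, and make sure the robot can quench within 30 seconds, because localized differences may be visible only early.

Adopt the smallest addition that protects discrete regions reproducibly while preserving coverage. Inspect double isotope envelopes before the software averages them. Since some protein remains unbound, an unchanged peptide may still be a contact.

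The 5:1 starting point has narrow support, and experience varies among laboratories. Review a deuterated pilot of each fragment before committing the night.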